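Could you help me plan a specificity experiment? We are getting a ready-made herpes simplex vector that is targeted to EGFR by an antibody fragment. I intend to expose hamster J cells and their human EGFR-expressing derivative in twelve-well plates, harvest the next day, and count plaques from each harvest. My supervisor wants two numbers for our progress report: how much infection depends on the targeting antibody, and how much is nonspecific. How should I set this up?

Each plaque count reflects virus that entered by any available route and then multiplied. In J cells, an EGFR-targeted herpes simplex virus replicates even without human EGFR, giving on the order of 1% of the engineered line's yield. Cetuximab cuts that residual to background, so reporting it as nonspecific would be wrong. The virus probably uses hamster EGFR.

The essential addition to your plan is to block the parental cells too.

1. Give each line three conditions in replicate: no antibody, blocker, and an equal amount of isotype antibody. The ideal blocker is your targeting antibody in free form, because another might miss the hamster receptor.
2. For this virus, apply cetuximab at 83 µg/mL for 1 hour beforehand, throughout the 1.5-hour exposure, and for 24 hours afterward.
3. Stain spare parental cells for EGFR. Expect an antibody against human EGFR to stain them, although identifying the entry receptor for certain takes a knockdown or knockout.
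4. Compare the parental yields. A fall with cetuximab alone shows a specific endogenous target, while a fall with both antibodies suggests a nonspecific antibody effect. An unchanged yield counts as background only if the blocker works in the engineered line and is either your free targeting antibody or known to block the hamster receptor.
5. Before using blocked engineered cells as a numerical background, confirm that inhibition plateaus with increasing blocker and that the remainder approaches the yield of a vector bearing an irrelevant antibody. An incomplete block could cause more error than the parental residual does.
6. If the block is complete and specific, first try unblocked minus blocked yield within each line. Call this blockable yield, since yield need not be proportional to entry.

In your report, list parental yield removed by cetuximab but not isotype as specific, and use the validated blocked yield as your background.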